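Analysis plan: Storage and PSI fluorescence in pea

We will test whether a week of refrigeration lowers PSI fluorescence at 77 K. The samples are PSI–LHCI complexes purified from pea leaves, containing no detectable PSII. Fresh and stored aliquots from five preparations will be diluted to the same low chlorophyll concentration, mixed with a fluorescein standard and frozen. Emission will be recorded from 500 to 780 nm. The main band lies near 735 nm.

We will quantify PSI at its emission peak. That choice would need reconsidering in frozen leaves, where a broad PSII tail runs underneath and beyond the PSI band. There, one detects at the Fv/Fm minimum, near 750 nm, and fits the remaining PSII contribution. Our purified complexes have no PSII to produce such a tail. Moving off the peak would only sacrifice signal, so we will neither relocate the channel nor apply a PSII correction.

For each spectrum, we will subtract the buffer blank, average the intensity over 730–740 nm and divide by the fluorescein signal. Excitation wavelength, slit widths, standard concentration and freezing procedure will be held constant. Repeat tubes will be averaged, making the preparation the unit of replication.

The primary outcome will be the stored-to-fresh ratio of normalised intensity within each preparation. We will average the logarithms of these ratios, calculate a 95% confidence interval from the t distribution and convert back to a percentage change. Peak position and any new emission near 680 nm, which can indicate uncoupled pigments, will be secondary outcomes.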